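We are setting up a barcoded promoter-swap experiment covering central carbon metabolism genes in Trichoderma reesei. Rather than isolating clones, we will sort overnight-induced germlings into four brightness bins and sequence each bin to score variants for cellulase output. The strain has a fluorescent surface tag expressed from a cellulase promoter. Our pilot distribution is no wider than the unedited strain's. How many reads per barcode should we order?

Change the harvest before buying reads. Metabolic variants can be indistinguishable in germlings, probably because secretion is not yet straining their resources, and sequencing cannot recover differences that haven't developed.

Induce pregrown mycelium with cellulose for around 72 hours, strip the walls enzymatically under osmotic protection, and bin the filtered protoplasts. Surface tagging doesn't prevent this, because adequate fluorescence persists. First confirm that the pool now extends above the unedited strain prepared alongside it, and sample later if it doesn't. Support for this timing is thin, so validate high-scoring variants by measuring secreted endoglucanase.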